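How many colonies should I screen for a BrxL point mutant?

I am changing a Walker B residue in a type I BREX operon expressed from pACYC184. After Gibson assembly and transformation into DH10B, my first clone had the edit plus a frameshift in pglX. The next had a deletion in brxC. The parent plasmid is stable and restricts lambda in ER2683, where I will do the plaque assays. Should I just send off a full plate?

Change the host before paying for more sequencing. Transform fresh assembly directly into ER2683, with no passage through DH10B, and select on 25 µg/mL chloramphenicol if you retained that marker.

Different disabling changes in different clones suggest that DH10B is favouring inactive operons. Being recA deficient and lacking methylation-dependent restriction does not ensure that it tolerates BREX. If intact copies are being selected against, another plate may just give you more ways to break them.

That explanation is unproven and the evidence is limited, so assemble wild type alongside and try both reactions in both strains. Damage to both constructs in DH10B alone implicates the host. Damage only to the mutant implicates your edit. An identical recurring error would send me back to the template or primers.

Sequence several complete plasmids and keep the good ones in ER2683. Then plate lambda on mutant, wild type, a brxL deletion and empty vector in biological triplicate. Divide the titre on empty vector by each other titre to get fold protection.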